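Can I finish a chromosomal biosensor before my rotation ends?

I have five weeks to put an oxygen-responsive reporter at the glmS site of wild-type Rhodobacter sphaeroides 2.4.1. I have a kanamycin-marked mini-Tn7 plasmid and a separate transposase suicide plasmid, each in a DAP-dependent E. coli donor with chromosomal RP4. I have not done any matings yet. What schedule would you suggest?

Most people would first mix the two donors with the recipient. In wild-type R. sphaeroides that can give no colonies and cost you a week, so start two routes now.

First, add a DAP-dependent pEVS104 helper strain. It improves recovery despite duplicating your donors' transfer functions. Wash cultures to OD600 3 and mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Pellet, spot on DAP agar at 30°C, and try both four hours and overnight, since these conditions are only starting points. Plate everything, including the concentrated remainder, on Sistrom's medium with kanamycin and no DAP.

Meanwhile, introduce a spectinomycin-marked pBBR1 plasmid constitutively expressing tnsABCD into your recipient. Having transposase ready substantially improves recovery, probably because transient expression is limiting. Grow that strain with 25 µg/mL spectinomycin, then mate in the transposon. Grow integrants without selection for a day and patch twenty, expecting roughly a third to lose the plasmid.

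Evidence for both changes is limited, so run several matings. Confirm junctions by PCR.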